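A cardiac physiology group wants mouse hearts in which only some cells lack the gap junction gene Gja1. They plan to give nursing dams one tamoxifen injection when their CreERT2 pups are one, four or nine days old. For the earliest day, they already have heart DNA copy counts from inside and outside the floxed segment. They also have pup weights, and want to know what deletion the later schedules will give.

1. Can weight predict the later values?

Not safely. Measured kidney deletion can fall far faster than growth predicts. Heart may differ, so measure Gja1 for each induction day.

2. What should the day 9 assay be able to detect?

Design for 1% or less. Count recombined junctions by droplet PCR, merging wells to reach 100 positives.

3. Are the existing copy counts enough for early induction?

No. Excised circles can persist and look undeleted. Confirm every age with the junction assay, calibrated on known mixtures of deleted and undeleted DNA.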